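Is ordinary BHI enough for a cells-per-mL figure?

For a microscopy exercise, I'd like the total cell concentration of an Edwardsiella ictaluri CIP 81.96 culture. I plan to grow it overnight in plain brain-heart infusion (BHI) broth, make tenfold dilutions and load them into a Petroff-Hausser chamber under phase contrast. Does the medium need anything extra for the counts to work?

Chamber counts come from seeing individual cells in a known volume, with no growth required after sampling. That settles your question. This strain is troublesome when it must form colonies on plain BHI agar, where it makes patches, and the remedy there is bovine liver catalase at 100 U/mL. Your cells never touch agar, and plain broth grows them well.

Pick a dilution that is comfortable to count, divide the cells counted by the volume examined in millilitres, and multiply by the dilution factor. Use your broth just as it is.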